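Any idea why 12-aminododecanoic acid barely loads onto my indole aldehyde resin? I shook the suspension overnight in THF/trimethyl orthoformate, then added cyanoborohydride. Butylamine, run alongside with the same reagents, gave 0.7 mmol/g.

Most likely it never dissolved. 12-Aminododecanoic acid is a zwitterionic solid with very little solubility in THF or trimethyl orthoformate, so hardly any free amine reaches the inside of the beads. Your butylamine result shows that the resin and reductant are fine.

I would switch to 3:2 acetic acid/methanol, which dissolves it and still allows imine formation with excess amine. Replace the orthoformate with 3 Å molecular sieves, which give better loading in this mixture. The gain may vary with chain length, so try 25 to 50 mg of resin first.

Per 150 mg of resin, dissolve 20 equivalents completely in 7.5 mL of glacial acetic acid. Add this to the resin and 5 g of sieve pellets in 5 mL of dry methanol, and shake at 37 °C for 18 hours. Decant the resin suspension, rinsing the sieves with the same liquid. Add 30 equivalents of sodium cyanoborohydride in 2.5 mL of dry methanol and mix for 18 hours at room temperature. Work in the hood and vent the vessel, since hydrogen evolves and HCN can form, and collect the liquids as cyanide waste. Wash away sieve dust with methanol.

Before coupling, protect the amine with Fmoc-OSu, then the acid with trityl chloride so it cannot interfere.

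The fallback is a soluble ester: allyl for release on resin with palladium(0) and phenylsilane, tert-butyl for strong TFA cleavage, or methyl if your product tolerates saponification. Use about 5 equivalents at 0.2 to 0.3 M in DMF/trimethyl orthoformate, neutralising any salt with DIPEA. Shake overnight, then reduce for several hours with 5 equivalents of cyanoborohydride and 1% acetic acid. Temporary silylation with bis(trimethylsilyl)acetamide in dry solvent is another option.

To compare conditions, Fmoc-protect a sample, dry it under vacuum and measure Fmoc release. A dinitrophenylhydrazine test is quicker, with red or orange beads indicating remaining aldehyde. If your failed batch is still strongly positive, it may be reusable once you wash out the solid amino acid with warm acetic acid, followed by DMF.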